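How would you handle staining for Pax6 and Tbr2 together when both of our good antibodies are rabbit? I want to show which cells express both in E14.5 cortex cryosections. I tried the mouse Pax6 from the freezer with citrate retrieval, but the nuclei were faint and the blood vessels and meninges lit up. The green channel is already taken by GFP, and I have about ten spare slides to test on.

I'd keep your rabbit Pax6 and buy or borrow a Tbr2 from another species. The rat monoclonal Dan11mag is widely used on embryonic mouse cortex. With two rabbit antibodies, any cross-labelling creates exactly the double-positive cells you're looking for.

Retrieve in 10 mM citrate, pH 6, at about 95°C for 10 minutes, then block in 5% donkey serum with 0.3% Triton. Incubate overnight at 4°C with Pax6 at your usual dilution and Tbr2 at 1:100 to 1:200. Detect in red and far red with highly cross-adsorbed secondaries at 1:500, making sure the anti-rat is adsorbed against mouse. Heating quenches GFP, so include chicken anti-GFP.

If that isn't possible, I'd try these in order:

- Label one rabbit antibody directly. Stain with the unlabelled one and its secondary first, block with 5% normal rabbit serum for an hour, then add the conjugate. Label the stronger antibody, since you lose amplification, and check whether the kit tolerates any BSA in it.
- Use tyramide for the first antibody, strip it in hot citrate, then stain for the second normally. This is best for weak signals, though harder on cryosections.
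- Give the mouse Pax6 another go. Assuming this is mouse tissue, the vessels and meninges are probably endogenous IgG, which an anti-mouse Fab block and a subclass-specific secondary should reduce. The nuclei may stay faint, though.

Spend two slides on single stains imaged in every channel and three on the double stain at different dilutions, keeping five in reserve. A hydrophobic pen lets you test several conditions per slide. For either two-rabbit method, also run the whole sequence without the second primary, and check that its channel is blank.

The tissue provides a useful check too: expect Pax6-only nuclei apically, Tbr2-only nuclei in the subventricular zone, and double positives mostly between them. Score single confocal planes, because these crowded nuclei overlap in projections.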